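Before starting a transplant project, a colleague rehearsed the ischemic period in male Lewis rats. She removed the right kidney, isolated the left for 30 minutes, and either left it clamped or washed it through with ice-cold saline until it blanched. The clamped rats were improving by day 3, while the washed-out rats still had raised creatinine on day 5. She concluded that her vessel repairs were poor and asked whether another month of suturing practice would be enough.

The liquid left inside those kidneys was plain saline. That alone could explain her result, even with excellent suturing. Thirty minutes of warm clamping is a mild injury from which rats recover quickly, whereas a chilled saline washout can deepen and prolong the damage. One plausible reason is that unbuffered sodium chloride replaces buffered blood just as sodium pumps fail, encouraging cells to swell.

Before practicing further, she should keep the operation and ischemia time identical and compare saline with histidine-tryptophan-ketoglutarate (HTK) preservation solution, both at 4 °C. HTK should injure less, and it performs best at that temperature. Merely raising the saline to 15 °C is unlikely to help.

She should also include shams, clamp-only rats, and rats whose vessels are opened and repaired without flushing. Creatinine and urea belong at baseline and days 1, 3 and 5, with particular attention to necrosis on days 3–5. Better recovery with HTK implicates the fluid, while poor recovery after repair alone implicates surgery.

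This effect rests on limited work in another strain, and other laboratories report mixed findings, so she needs that check.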